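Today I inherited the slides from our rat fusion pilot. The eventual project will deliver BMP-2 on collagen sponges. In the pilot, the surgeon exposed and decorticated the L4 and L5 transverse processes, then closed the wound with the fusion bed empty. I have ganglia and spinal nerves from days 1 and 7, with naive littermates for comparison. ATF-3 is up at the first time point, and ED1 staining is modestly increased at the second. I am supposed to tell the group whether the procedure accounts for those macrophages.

I will subtract naive from operated ED1-positive cell counts per area, using one value per rat and treating ganglion and nerve separately. That difference, with its confidence interval, estimates the surgical effect.

Had a buffer-soaked collagen sponge gone in, I would hesitate. It can attract macrophages to neural tissue it probably does not touch, and ATF-3 can rise equally with or without it. But these beds were left empty, so there is no implant contribution to separate. I can attribute the increase to the procedure and report ATF-3 alongside it.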